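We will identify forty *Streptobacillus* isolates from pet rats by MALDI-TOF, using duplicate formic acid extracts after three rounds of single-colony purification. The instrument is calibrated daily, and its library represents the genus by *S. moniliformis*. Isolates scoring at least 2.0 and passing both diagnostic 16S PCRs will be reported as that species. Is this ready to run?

Mixed cultures are the usual objection, but your purification deals with them. My concern is that only one name is on offer. A test can seem exclusive simply because it has never met the nearest alternatives. In zebrafish larvae, a supposed macrophage label also lights up some neutrophils at tail wounds, inflating the macrophage count.

Your *S. moniliformis* count could likewise absorb its neighbours. Although distant relatives clearly fail, a sister species with only about 89% average nucleotide identity (ANI) can reach 2.0 and pass both PCRs. Your criteria therefore establish only the genus.

Laboratories report mixed results, so check your own isolates. Record "*Streptobacillus* sp.", sequence nearly all of 16S, and build a *groEL*, *recA* and *gyrB* tree with type strains and confirmed isolates. Name only those inside the species cluster, and settle doubtful ones by ANI against the type strain, using the 95–96% boundary.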